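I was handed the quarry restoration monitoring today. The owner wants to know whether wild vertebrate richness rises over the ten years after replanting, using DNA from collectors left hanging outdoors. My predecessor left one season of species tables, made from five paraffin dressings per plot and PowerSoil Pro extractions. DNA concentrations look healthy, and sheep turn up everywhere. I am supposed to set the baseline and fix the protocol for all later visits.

A baseline copied from these tables would probably be too low, and any later improvement in technique would pass for ecological recovery. The sheep do not reassure me, because poor workflows pick up livestock too. Nor does total DNA tell me how many species I can recover.

What I most need is a surface and an extraction that work together. I will redo the baseline with dry sterile cotton gauze and DNeasy Blood & Tissue, which could give around double what paraffin manages even with a suitable kit. Using up the PowerSoil on cotton would probably throw that gain away.

I will put out twenty 7.5 cm squares per plot for two days, freeze them at −20°C, and lyse them whole for an hour without beads. I will run vertebrate primers plus mammal primers with a human blocker, then add collectors if wild taxa are still accumulating.

I cannot assume that such sparse evidence carries over to a quarry, so first I will hang both gauzes at matched sizes and randomize the kits. After that, materials, season and effort stay fixed.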